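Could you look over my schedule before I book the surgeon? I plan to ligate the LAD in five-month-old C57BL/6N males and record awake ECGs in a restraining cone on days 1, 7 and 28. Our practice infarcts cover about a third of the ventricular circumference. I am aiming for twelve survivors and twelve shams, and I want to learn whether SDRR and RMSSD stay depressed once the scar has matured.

A quick run could wrongly suggest that infarction leaves autonomic control intact. Restraint leaves C57BL/6 variability so low that even large infarcts barely move it. C57BL/6 × 129/Sv F1 mice have about triple or quadruple the starting values, and infarction can remove some 60–80%.

1. Settle the strain before booking. Acclimatise a few B6129SF1/J and C57BL/6N mice to your cone, then record for ten minutes. Switch if hybrid variability is severalfold higher. Laboratories disagree, so this local check matters.

2. Record before and ten minutes after intraperitoneal atropine (0.5 mg/kg) plus propranolol (1 mg/kg). An autonomic strain gap should vanish. A drop in RMSSD alone proves little, because both backgrounds show one.

3. Recalculate group size from the pilot spread, assuming a more modest fall, since the effect in purchased hybrids against shams is extrapolated.

4. Include females and expect to lose about half the ligated animals. Six survivors of each sex require about 15 males and 12 females, with shams extra.

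5. Record on days 3, 7, 14 and 28. Drop day 1, when surgery and analgesia distort the readings.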